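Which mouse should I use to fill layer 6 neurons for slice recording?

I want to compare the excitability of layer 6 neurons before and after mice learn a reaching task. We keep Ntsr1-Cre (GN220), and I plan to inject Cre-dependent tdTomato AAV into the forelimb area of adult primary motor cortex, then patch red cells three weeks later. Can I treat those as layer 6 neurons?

Yes. The trouble with Ntsr1-Cre arises in medial prefrontal cortex, where some labs get accumbens-projecting layer 5a cells and others get mainly layer 6 corticothalamic cells. Anyone injecting there should confirm the founder line, stain the reporter and layers, and inspect both accumbens and thalamus in their own mice.

Your virus is going into primary motor cortex, where this line labels only layer 6. Look over each slice as usual to see that the injection landed in the forelimb area, then patch the red cells and report them as layer 6 neurons.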